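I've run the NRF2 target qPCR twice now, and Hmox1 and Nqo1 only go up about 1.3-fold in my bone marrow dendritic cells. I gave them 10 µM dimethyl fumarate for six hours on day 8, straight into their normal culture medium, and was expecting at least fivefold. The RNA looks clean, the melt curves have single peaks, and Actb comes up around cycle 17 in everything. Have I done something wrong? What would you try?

Your qPCR sounds fine, and my best bet is that too little active DMF reaches the cells. Check whether your medium contains 2-mercaptoethanol, as most BMDC recipes do. DMF reacts with thiols, so the usual 50 µM could consume part of an already low dose.

- For weak exposure, try 10, 25, 50 and 75 µM in fresh medium without mercaptoethanol, checking viability. Make the DMSO stock fresh and dilute it just before use, because DMF hydrolyzes.
- Your baseline may already be high, since mercaptoethanol, spent medium and handling can all affect NRF2 targets. Compare vehicle Cts between media, and rest replated cells overnight.
- Six hours may be early for Nqo1, which is often stronger at 16 to 24 hours, although Hmox1 should have responded.

The quickest test is one plate with vehicle, 10 and 50 µM DMF, each with and without mercaptoethanol, harvested at 6 and 18 hours. Include 5 µM sulforaphane in mercaptoethanol-free medium as a positive control, and keep GM-CSF and DMSO constant. Spin down and return the floating cells when changing medium, since many of your dendritic cells are among them.

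If only sulforaphane works, replace the DMF. If neither works, blot for NRF2 at two to four hours, with an MG132 control, to see whether it is already high or failing to accumulate.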